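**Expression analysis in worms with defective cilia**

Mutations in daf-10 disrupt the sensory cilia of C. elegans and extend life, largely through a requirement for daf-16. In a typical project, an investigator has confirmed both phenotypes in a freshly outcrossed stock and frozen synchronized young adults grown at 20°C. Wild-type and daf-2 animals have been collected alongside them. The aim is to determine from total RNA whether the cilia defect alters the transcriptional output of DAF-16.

The choice of target genes largely decides the answer. The customary reporters, sod-3 and mtl-1, rise in daf-2 animals but stay near normal in daf-10 young adults, so relying on them invites a false negative. For unknown reasons, most of the response shared by these mutants involves repressed genes, typically lowered two- to fivefold.

1. Center the panel on repressed targets. Expect dod-24, dod-17 and C32H11.4 at around a quarter of wild type, and ZK6.11, T19D12.4 and T24B8.5 at a third to a half.

2. Include sodh-1 as a less firmly established induced candidate. Run sod-3 and mtl-1 to verify the daf-2 control.

3. Use several reference genes and at least three biological replicates. Calculate log2 fold change as −ΔΔCt and average the induced and repressed classes separately. A coordinated drop is consistent with activation even without any induction.

4. Resolve specificity with crosses. Many of these genes respond to pathogens, and several need DAF-12 for repression, but excluding them would remove much of the signal. Hold bacterial conditions constant and compare daf-10 with wild type, daf-16; daf-10 with the daf-16 null, and daf-10; daf-12 with the daf-12 null. Assign DAF-16 dependence only when the change diminishes without daf-16 and a two-way ANOVA on ΔCt shows a significant interaction.

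5. Profile genome-wide if the panel is flat or the mutant is uncharacterized. Apply hypergeometric tests to increased and decreased genes separately, using several independent DAF-16 lists as well as DAF-12 and pathogen-response lists. With n changed genes and K targets among N measured, chance overlap is nK/N. Confirm new markers by qRT-PCR.

6. Test whether removing each factor suppresses the phenotype. In daf-10 animals, DAF-12 is required for dauer formation but is dispensable for long life.

This panel derives mainly from one allele at one age, and its link to DAF-16 is indirect until step 4 is done. Fewer than half of the changes may carry over to another cilia mutant, so revalidate it each time. Whole-animal measurements also cannot exclude induction confined to one tissue.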